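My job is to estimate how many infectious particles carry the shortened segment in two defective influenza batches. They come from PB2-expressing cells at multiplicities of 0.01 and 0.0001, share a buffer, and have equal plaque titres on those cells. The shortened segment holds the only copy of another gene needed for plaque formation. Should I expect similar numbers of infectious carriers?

I'd be inferring contents from an outward sign, which overcounts whenever the sign can outlast the contents. Nerve branches in ageing mutant flies, for instance, still stain after their synapses deteriorate.

With an ordinary segment 1 deletion, the cells' PB2 makes the segment unnecessary. Very low multiplicity can then give normal titres but less interfering RNA and much weaker suppression, probably because non-carriers multiply.

That requires non-carriers to be able to grow. Mine can't, since losing the segment also removes an essential gene, so every plaque depends on it. I expect similar numbers of infectious carriers, and I'll report the plaque titres as usual.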